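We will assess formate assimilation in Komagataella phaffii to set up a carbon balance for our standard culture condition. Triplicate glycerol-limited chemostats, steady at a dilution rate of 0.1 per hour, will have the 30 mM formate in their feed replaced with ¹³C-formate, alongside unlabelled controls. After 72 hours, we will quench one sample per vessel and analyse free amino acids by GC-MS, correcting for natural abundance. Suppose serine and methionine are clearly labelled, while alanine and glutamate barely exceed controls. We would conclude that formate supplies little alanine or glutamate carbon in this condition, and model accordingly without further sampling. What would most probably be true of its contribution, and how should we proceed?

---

Could 72 hours be too short for label to arrive? At 0.1 per hour, that is about seven volume changes. Less than a thousandth of the original material remains through washout alone. Even slowly exchanging vacuolar amino acid stores are diluted by growth. One sample per vessel should therefore represent isotopic steady state.

Does the switch disturb the culture? It shouldn't. Labelled formate replaces the same concentration of unlabelled formate. Glycerol stays limiting, so there is no batch transition after which assimilation might suddenly change.

Could the tracer have failed to enter, or been swamped inside? Clear serine and methionine labelling argues against that. It shows that formate reaches folate one-carbon metabolism and that the measurement can detect it.

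Is it odd for serine to be labelled while alanine and glutamate are not? I don't find it so. Serine can pick up label by reversible exchange with glycine and the one-carbon pool. Methionine receives its methyl group from that pool. Alanine comes from pyruvate, and glutamate from 2-oxoglutarate. Glycerol should dominate both. Much of the formate is probably oxidized to carbon dioxide, and a little refixation could explain trace enrichment.

Might sample handling hide a large contribution? Leakage during quenching mainly changes amounts, rather than labelled fractions. A separate, heavily labelled pool also seems unlikely to escape a whole-cell extract after so many generations. The unlabelled controls anchor the natural abundance correction.

I think it very likely that formate really supplies little alanine or glutamate carbon in this condition. Go ahead and model it that way without further sampling, retaining its one-carbon contribution and its oxidation route in the balance.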